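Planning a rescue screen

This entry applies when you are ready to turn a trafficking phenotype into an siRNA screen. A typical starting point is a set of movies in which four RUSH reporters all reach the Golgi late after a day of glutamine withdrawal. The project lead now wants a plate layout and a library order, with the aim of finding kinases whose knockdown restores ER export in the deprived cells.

1. Confirm the defect before ordering. All four reporters need biotin uptake and unhooking, so your hits might merely restore release.
2. Time a self-aggregating mutant FKBP cargo, released with 50 µM synthetic FKBP ligand in each condition's medium, because this bypasses biotin.
3. Measure how quickly new puncta of endogenously tagged ERGIC-53 brighten, because this export proxy needs no trigger.
4. Compare fed, two-hour and 24-hour cultures, because early slowing can fade while RUSH stays delayed.
5. Screen only at a time when all three assays slow. Otherwise, there may be no general defect to rescue.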